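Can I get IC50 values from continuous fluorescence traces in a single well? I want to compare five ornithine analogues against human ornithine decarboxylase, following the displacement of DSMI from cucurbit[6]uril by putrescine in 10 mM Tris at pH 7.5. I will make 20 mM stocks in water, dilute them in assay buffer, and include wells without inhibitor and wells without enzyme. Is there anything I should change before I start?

A hasty redesign with separate reaction and detection plates would cost you continuous reading and extra enzyme for no gain. That arrangement is for inhibitors delivered in DMSO. A routine 0.5% dims the cucurbit[6]uril and DSMI complex and removes most of the assay window, even with matched vehicle controls.

Your stocks are in water, so no DMSO reaches the reporter. Keep your one-well assay. Measure the initial slopes, subtract the enzyme-free slope, express each rate relative to the uninhibited rate, and fit your IC50 curves as usual.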